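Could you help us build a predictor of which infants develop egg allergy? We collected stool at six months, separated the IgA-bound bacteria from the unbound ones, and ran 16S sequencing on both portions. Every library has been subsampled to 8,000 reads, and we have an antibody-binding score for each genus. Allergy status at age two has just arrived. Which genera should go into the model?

First, recover the read totals from before subsampling and compute each infant's rel_depth = log2(bound reads / unbound reads). Binding scores can retain this imbalance despite equal subsampling, so your predictor could learn a sequencing artifact. How strongly this happens is poorly known, so test it. Within each training fold, fit score ~ allergy + rel_depth + batch per genus, inspect the depth term, and distrust genera whose allergy association needs that term left out. Keep both fits, since imbalance may reflect real coating. If the outcomes barely overlap in rel_depth, resequence before training.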